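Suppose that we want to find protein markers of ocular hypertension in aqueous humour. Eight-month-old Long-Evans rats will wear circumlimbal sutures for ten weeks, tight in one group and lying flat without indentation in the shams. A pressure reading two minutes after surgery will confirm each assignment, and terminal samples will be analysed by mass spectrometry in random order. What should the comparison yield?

Begin with the reference animals, which carry an implant throughout. A comparison reveals only what differs between groups, so whenever the reference procedure produces the condition being studied, part of the answer disappears. Red cell lysis assays have this weakness: cells can burst in plain buffer, while added protein protects them, probably by coating surfaces. Subtracting the buffer blank can then conceal a protein's real lytic activity.

Our blank is the flat loop. It passes the two-minute test, yet often raises pressure from about 10 mmHg to 20 or more within three to five weeks. It seems to tighten, for unknown reasons, and mature eyes are not spared. Pressure-responsive proteins could therefore change in both groups, giving understated fold changes and a list that omits useful markers.

A sham worn this long must be very loose. After the last throw, look for gaps between the exposed thread and the conjunctiva, and retie any loop that lies flat, even if forceps pass beneath it. Take weekly pressures in all groups, awake and at the same hour. Specify in advance that sham samples qualify only if at least 80% of readings fall below 20 mmHg, and allow spare rats, since some loose loops also fail.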